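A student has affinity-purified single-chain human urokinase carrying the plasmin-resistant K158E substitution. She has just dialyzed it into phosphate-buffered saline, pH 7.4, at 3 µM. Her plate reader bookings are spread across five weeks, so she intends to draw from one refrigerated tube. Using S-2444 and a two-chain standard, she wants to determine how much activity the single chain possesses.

**1. How should she handle the stock?**

Add 10 mM benzamidine now. On each assay day, concentrate an aliquot if necessary, then remove the inhibitor by size exclusion, since residual benzamidine depresses rates. Assay immediately and discard leftovers.

**2. Why is the mutation insufficient protection?**

Urokinase itself appears to cut after Glu158, exposing the normal activating N terminus. Weeks at 4 °C can activate a percent or two, swamping an intrinsic activity of a few tenths of a percent or less.

**3. How can she tell whether the precautions worked?**

Evidence for mutant activation is limited, and month-long protection is unproven, so she should track her batch from the first day. She assays 100 nM protein with 50 µM substrate at 37 °C and calculates the active fraction, f = v / [kcat × E × S / (KM + S)]. Here v is the blank-corrected rate, E and S are enzyme and substrate concentrations, and the constants come from her standard. A rise beyond replicate error calls for new protein, even if gels look clean.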